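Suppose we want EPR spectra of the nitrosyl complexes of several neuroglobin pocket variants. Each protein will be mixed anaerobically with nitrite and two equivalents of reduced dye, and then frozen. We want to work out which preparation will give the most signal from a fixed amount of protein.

Unsaturated nitrosyl EPR intensity is proportional to protein concentration times occupancy, f, so the greatest possible gain is 1/f. In a reductant-limited cytochrome c nitrite reductase variant, f is only a third to a half at 30 minutes. Adding 30 equivalents of the NO donor DEANO and waiting another hour brings it near one. Neuroglobin may have no such shortfall, so follow paired anaerobic cuvettes optically for that hour, one given donor and one solvent. If donor clearly yields more nitrosyl, use it and freeze at the plateau. Otherwise, omit it and adjust time or reductant.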